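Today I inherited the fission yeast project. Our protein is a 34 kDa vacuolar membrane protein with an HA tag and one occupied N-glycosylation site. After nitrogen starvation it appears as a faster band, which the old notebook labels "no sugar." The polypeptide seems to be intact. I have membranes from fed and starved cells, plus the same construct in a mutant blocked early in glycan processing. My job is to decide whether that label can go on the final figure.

To defend that label, I need to know whether a form with one sugar would look any different. One GlcNAc is 203 Da, or about 0.6% of this protein, so it is tempting to assume that it would not. Yet mobility also reflects shape, charge and bound SDS, and that one residue can produce a visible step. Endo H leaves precisely that residue and PNGase F removes the whole glycan, giving me the pair I need.

I will start with the mutant membranes, whose glycan should be Endo H-sensitive. If boiling causes aggregation, I will try denaturing in 1% SDS at room temperature. Then I will split the sample three ways for no enzyme, Endo H and PNGase F. Nonionic detergent must go in before PNGase F to prevent inhibition by SDS, and both digestions must reach completion.

Those three go in consecutive lanes, with the starved sample immediately after PNGase F. I will adjust the amounts until the bands are narrow and equally dark. I hope to see untreated protein highest, Endo H lower after losing roughly 1–1.7 kDa, and PNGase F a little lower still.

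That last step matters most. The evidence for it is only qualitative and may not carry over to my protein, so I want it on repeat gels. If the digests merge, this blot cannot justify the label. If they separate, a starved band level with PNGase F supports it, while a slightly higher one points to residual sugar.

Finally, I will digest the starved sample with PNGase F. A drop would confirm remaining N-glycan. No drop would settle nothing, since a tiny change could be hidden and a single GlcNAc resists the enzyme.

My wording should stay cautious because PNGase F turns the asparagine into aspartate, which might itself move the reference. Naming any leftover sugars would take mass spectrometry or NMR.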